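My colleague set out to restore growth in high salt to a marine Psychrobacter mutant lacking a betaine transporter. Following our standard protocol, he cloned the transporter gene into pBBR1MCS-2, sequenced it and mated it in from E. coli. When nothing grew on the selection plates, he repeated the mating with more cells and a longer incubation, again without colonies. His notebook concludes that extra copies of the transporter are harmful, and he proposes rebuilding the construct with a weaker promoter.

The conclusion is premature, because the empty vector was never tried in this mutant. The protocol assumes that a broad-host-range plasmid will replicate, yet pBBR1MCS-2 cannot be established in some Psychrobacter strains. In such a host, a weaker promoter would give the same bare plates, as would a larger mating. The reported failures are preliminary, and the plain vector has supported complementation elsewhere, so he should test this explanation before accepting it.

He should pause cloning and obtain a shuttle built on a native Psychrobacter replicon, for example pPS-BR, with an E. coli origin, an appropriate marker and an origin of transfer. Alternatively, he can amplify a native replication gene together with its promoter and origin and place it in his backbone, clear of the existing functions. Its source should not be closely related to plasmids the mutant already carries, since they may be incompatible. For a much longer insert, a large plasmid would be a reasonable source, though not a proven better one.

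The deciding experiment is a parallel mating of the empty shuttle and empty pBBR1MCS-2 into the mutant, with each transconjugant count divided by its recipient count. If only the shuttle yields colonies, replication is implicated. If the plain vector yields them too, his concern about the insert deserves another look. If both fail, he should confirm that the donors transfer to a permissive host, and then examine the selection, restriction barriers and different replicons.

From purified transconjugants, he should recover plasmid and verify that it is intact. He should also grow them without antibiotic for the full length of the salt assay and determine what fraction of colonies keep their resistance. Once a backbone passes, he can move the transporter gene into it and test for rescue against an empty-vector control.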